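In Arabidopsis Col-0, wild-type *Pseudomonas syringae* pv. *tomato* DC3000 can grow to similar levels in young and mature leaves, while a coronatine-deficient (cor−) mutant grows more in young ones. Using wild type alone can therefore miss a real age difference in resistance. Results differ between labs, so check this in your own plants.

Infiltrate cor− alongside its wild-type parent. This doubles the samples but reveals a difference that wild type can miss.

First, choose both leaf ages from the same plants. A workable approach uses adult leaves beyond leaf ten on five- to seven-week-old plants grown in short days. Young leaves should still be dividing over more than half their area, and mature leaves should be full-sized without senescence.

Next, syringe-infiltrate each strain separately at OD600 0.0002 in 10 mM MgCl₂. Count bacteria at day zero and 48 hours, and correct delivery if starting counts differ.

Finally, calculate each strain's age gap as mean log₁₀ CFU/cm² in young leaves minus that in mature leaves, with a confidence interval. Test the age × strain interaction to see whether the gaps differ.

Coronatine may hide the gap by suppressing the stronger salicylic acid (SA) defenses of mature leaves, but this isn't established. Wild type still induces an SA reporter in mature leaves but not young ones. The gap also persists in npr1 mutants, so NPR1-dependent SA signaling cannot be the whole explanation. Alternatively, wild type may approach a growth ceiling at both ages while the weaker mutant stays below it. Running both strains helps either way.

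Use your first experiment as the check, which shows whether masking occurs in your plants but not why. If the gap is clearly larger with cor−, keep and report both strains without attributing the difference to SA. If both show clear gaps of similar size, wild type suffices under those conditions. If neither shows one, report no detectable difference, with confidence intervals. If the intervals are too wide to tell, repeat with both strains.

Masking isn't established for other doses, sampling times, accessions or tissues. Nor do all virulent pathogens hide age differences: in dip-inoculated cotton, both wild-type and secretion-defective *Xanthomonas* colonize young leaves more heavily. In another system, run the same check with a virulent strain and an attenuated counterpart.

Equal 48-hour counts don't prove equal susceptibility, even to wild type. Use wild type alone if you only need its bacterial load at that dose and time, or if it already shows a clear gap and you only need to know that one exists. Otherwise, include cor− before concluding that young and mature leaves are similarly resistant.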